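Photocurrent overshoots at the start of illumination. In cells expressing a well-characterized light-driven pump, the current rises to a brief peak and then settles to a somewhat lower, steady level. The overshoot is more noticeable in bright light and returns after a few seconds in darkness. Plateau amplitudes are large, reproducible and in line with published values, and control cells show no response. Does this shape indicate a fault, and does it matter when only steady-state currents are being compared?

No, this is normal behaviour for a light-driven pump, and it doesn't undermine a comparison of steady-state currents.

At light onset, nearly all the pumps are in the resting state and start moving charge together, which produces the peak. They then spread out through the photocycle, with some waiting in slow intermediates, and the current settles to the level that continuous turnover can sustain. Brighter light drives more of them into those intermediates, making the overshoot more pronounced, while darkness lets them return to rest. With reproducible plateaus of the expected size and silent controls, there is nothing to fix.

For the comparison, average over a fixed window once the current has flattened, such as the last 100 to 200 ms of a one-second pulse, and subtract the baseline just before illumination. Keep the intensity, wavelength, holding potential and temperature the same, and use a constant dark interval long enough for the peak to recover, for which 10 to 20 seconds should be ample here. Divide by cell capacitance if cell sizes vary.

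If you go on to compare mutants or different pumps, check that each has reached its plateau within that window, and lengthen the pulse for all of them if one settles more slowly. Otherwise, carry on as you are.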